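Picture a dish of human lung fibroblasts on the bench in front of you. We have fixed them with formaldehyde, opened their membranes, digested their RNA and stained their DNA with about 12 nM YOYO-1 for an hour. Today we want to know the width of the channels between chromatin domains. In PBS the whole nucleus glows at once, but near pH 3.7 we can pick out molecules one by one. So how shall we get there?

Suppose I pour on dilute hydrochloric acid. Some of you will say the nuclei swell, since there's hardly any salt. Others will say fixed things stay put. Actually, expect them to lose something like 40% of their volume in ten minutes. That number is rough and may differ in our fibroblasts, and the mechanism is unsettled. But we'd be measuring channels in a shrunken nucleus, with a hazy background and dye that bleaches quickly.

What seems to matter is speed. Arrive at nearly the same pH over an afternoon, and you get much less distortion and better data. So we let an enzyme do it. Take PBS, add 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, and seal it over the washed cells straight away. Why straight away? Because it turns acidic in the tube too, and then you're back to a sudden jump.

Wait three to five hours, testing the pH of a second dish. When the glow is down to a fifth and you see separate flashes, record. And measure the same nuclei by confocal before and after, to see how well yours held up.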